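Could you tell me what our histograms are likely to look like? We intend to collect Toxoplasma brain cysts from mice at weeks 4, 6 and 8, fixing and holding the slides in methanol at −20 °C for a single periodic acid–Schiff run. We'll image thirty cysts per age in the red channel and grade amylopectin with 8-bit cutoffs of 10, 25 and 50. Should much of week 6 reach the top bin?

Reply:

Your question about the top bin concerns an absolute level of signal, which is more fragile than a ranking. Anything in specimen preparation that scales brightness down can leave groups in the same order while carrying them all across a fixed boundary.

Your preparation includes such a step. Cysts fixed and held in cold methanol give weaker fluorescence than those fixed in paraformaldehyde and held in buffer. You couldn't have deduced that, since alcohol is a reasonable way to retain soluble glycogen. Amylopectin is water-insoluble, though, and why methanol dims it is unknown.

If your mice follow the course described in one model, expect a low week 4, a rise at week 6 and a fall by week 8, with the histograms shifted toward the dim end. The evidence is qualitative, so I can't say how far. The top bin could be sparse enough for you to mistake well-stocked cysts for modestly stocked ones.

I would replace the methanol before the first harvest. Give each slide 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and keep it in PBS at 4 °C. Because the earliest slides will wait a month, and the storage limit is unestablished, compare short and long storage on one split preparation. Adjust your cutoffs on paraformaldehyde-fixed cysts, then keep both cutoffs and fixation the same for all three ages.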